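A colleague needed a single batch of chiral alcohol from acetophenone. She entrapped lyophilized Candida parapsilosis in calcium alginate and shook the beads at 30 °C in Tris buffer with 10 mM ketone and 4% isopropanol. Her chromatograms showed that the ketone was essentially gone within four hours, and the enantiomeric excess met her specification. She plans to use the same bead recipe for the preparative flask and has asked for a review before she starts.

Her plan is sound, and she should keep the calcium beads.

The gelling ion deserves attention when this yeast reduces a ketone slowly and leaves much of it unreacted after a day. In that case, fresh beads set in zinc chloride can take the reaction substantially further than calcium beads. Zinc may support the yeast's zinc-containing carbonyl reductase, although that explanation is untested.

Her ketone, however, is consumed within four hours. On such easy substrates, the two kinds of bead finish at about the same conversion, and she has no shortfall to recover. Casting and curing a zinc batch would cost another day with no expected gain in product.

She should prepare the larger batch as before, keeping the bead diameter and the mass of beads per mL unchanged. The ketone should stay at 10 mM, the isopropanol at 4% and the temperature at 30 °C. She can sample at two and four hours, continue if any ketone remains, and then filter off the beads and confirm the enantiomeric excess of the isolated alcohol.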